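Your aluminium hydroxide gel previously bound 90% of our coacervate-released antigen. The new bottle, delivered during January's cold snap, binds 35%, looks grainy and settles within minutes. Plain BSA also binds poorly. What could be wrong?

The bottle almost certainly froze in transit. Freezing irreversibly clumps aluminium hydroxide, which explains the graininess, rapid settling and lost binding surface. Poor BSA binding also points to the gel rather than your antigen. Neither sonication nor adding extra gel will make it reliable, so it needs replacing.

1. To confirm, shake equal samples of the new gel and any remaining old gel, then stand them side by side for 30 minutes. Include some old gel deliberately frozen overnight and thawed. The new gel should settle like that sample.
2. Request a replacement shipped with freeze protection and a freeze indicator, quoting the lot number, delivery date and binding results.
3. Check BSA binding on arrival, then store as labelled, away from the back wall if refrigerated.

If a smooth replacement also binds poorly, check your buffer for phosphate or citrate, which compete for the surface, and retest in dilute Tris or histidine near pH 7. Flag any animals already dosed from the damaged bottle, since their titers may be low.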